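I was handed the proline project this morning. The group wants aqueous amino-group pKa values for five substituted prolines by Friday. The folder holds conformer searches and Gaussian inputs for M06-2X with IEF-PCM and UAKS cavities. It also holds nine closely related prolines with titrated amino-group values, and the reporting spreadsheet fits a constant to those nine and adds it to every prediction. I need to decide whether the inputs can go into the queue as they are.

My first question is whether the solvent model will skew the answer. It can when absolute pKa values come straight from computed energies with a water/hydronium reference. IEF-PCM with UAKS may then run about two units high, and I would choose D-PCM with `ICOMP=4` and `G03Defaults` to compensate explicitly for density escaping the cavity.

Here, though, the spreadsheet fits an offset to measured values for the same group in close relatives. A shared bias goes into that constant and never reaches the reported numbers. Once an offset is fitted, IEF-PCM can do as well or better, so I will keep it.

First I will optimize the lowest zwitterion and anion conformers of all fourteen compounds with IEF-PCM/6-31+G*, and obtain thermal corrections at that level. Then I will run the prepared M06-2X single points and add those corrections. Basis, radii, scaling and surface must match throughout, or the constant will not transfer.

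Next I will calculate water and hydronium the same way. For proton transfer from each zwitterion to water, the raw pKa is ΔG/1.364 − 1.74, with ΔG in kcal/mol at 298 K and everything at 1 M. Any error in the reference pair is common to all compounds, so the fit absorbs that too.

The offset is the mean of measured minus raw pKa over the nine known compounds. I will add it to the five new raw values.

Finally, I will leave out each known compound in turn, refit, and predict the missing one. Those residuals show the scatter that a constant cannot remove, and I will quote their root-mean-square size as the uncertainty. If one stands out, I will check its conformer and protonation site. The report will say that the calibration covers amino groups in this family only.

The jobs can go ahead with the solvent settings they already have.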